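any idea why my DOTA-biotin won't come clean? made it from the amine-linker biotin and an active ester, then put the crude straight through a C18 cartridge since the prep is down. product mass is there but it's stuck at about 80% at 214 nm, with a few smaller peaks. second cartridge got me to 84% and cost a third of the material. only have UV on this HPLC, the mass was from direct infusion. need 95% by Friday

Most likely the impurities are close relatives of the product that a cartridge can't resolve, so skip a third pass. Run a blank, then collect each peak from your analytical HPLC and infuse it. The masses will tell you which fix applies.

1. Leftover active ester groups on the conjugate are plausible, especially with nitrophenyl ester (later peaks at +121 or +242). Try an aliquot at pH 11 to 12 for 30 minutes, acidify and reinject. If they become product, treat the rest.
2. Residual nitrophenol or NHS looks disproportionately large because DOTA-biotin absorbs weakly. Nitrophenol also shows near 320 nm and washes out of acidified water with ether. NHS elutes at the front.
3. Biotin sulfoxide (+16, usually earlier) or starting amine needs HPLC separation.
4. Metal complexes, such as iron (+53) or calcium (+38), call for separation and metal-free water, though they can also form during infusion.

For Friday, I'd do the hydrolysis test today, then purify on the analytical column. On a 4.6 mm C18, start with about 0.2 mg per injection in water and increase while resolution holds. Try 5 to 25% acetonitrile with 0.1% TFA over 25 minutes, pool only clean fractions and freeze-dry by Thursday. For more than about 10 mg, borrow a semi-prep column. Check your cartridge washes too, as the missing third may be there.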